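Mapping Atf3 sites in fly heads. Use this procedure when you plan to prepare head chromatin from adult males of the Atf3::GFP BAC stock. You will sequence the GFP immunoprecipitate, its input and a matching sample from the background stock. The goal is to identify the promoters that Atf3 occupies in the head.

An unfiltered list can misrepresent atf3's neighbors as targets. In adult males, this BAC's source region draws about a quarter of calls, even with input and background subtracted.

1. Intersect your peaks with the whole clone and count the overlaps, because the affected region extends beyond atf3.
2. Put the piled-up calls on hold, since the controls cannot vouch for them.
3. Release individual peaks with further evidence, such as a motif built from the rest of the genome, because blanket removal can lose true sites.
4. Log both sets so others can trace your choices, and assign promoters to the accepted peaks.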